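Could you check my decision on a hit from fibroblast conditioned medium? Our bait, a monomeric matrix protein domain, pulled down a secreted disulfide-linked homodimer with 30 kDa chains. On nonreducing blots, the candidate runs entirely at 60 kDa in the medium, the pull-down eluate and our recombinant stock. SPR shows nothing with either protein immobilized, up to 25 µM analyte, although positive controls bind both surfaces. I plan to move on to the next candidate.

Go ahead and move on. Two negative orientations can mislead when bait captures free subunits from a sample, but purification yields a noncovalent dimer that hides the site. That calls for dissociating the dimer on the chip and retesting.

Your candidate is covalently joined, including in the eluate, so SPR tested the same assembly that the beads recovered. A pH pulse would not break those disulfides anyway. Report no detectable direct binding under your conditions, include the positive controls, and note that the pull-down may reflect indirect or nonspecific capture.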